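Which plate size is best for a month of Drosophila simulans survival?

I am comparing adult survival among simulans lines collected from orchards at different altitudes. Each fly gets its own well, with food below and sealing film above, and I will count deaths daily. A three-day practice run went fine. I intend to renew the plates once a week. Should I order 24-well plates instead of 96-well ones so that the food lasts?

Stay with 96 wells and give every line fresh plates every 2–3 days. The bigger danger in sealed wells appears to be condensed water, which gathers into drops that can trap flies. Tolerance varies by strain, so weekly renewal could create a false altitude effect. Roomier wells don't fix this and may hurt ageing flies.

This advice rests on limited evidence from melanogaster males. Before stretching the interval in simulans, try both schedules for the whole month in each line and sex, alongside vials, and follow whatever the most vulnerable line needs.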